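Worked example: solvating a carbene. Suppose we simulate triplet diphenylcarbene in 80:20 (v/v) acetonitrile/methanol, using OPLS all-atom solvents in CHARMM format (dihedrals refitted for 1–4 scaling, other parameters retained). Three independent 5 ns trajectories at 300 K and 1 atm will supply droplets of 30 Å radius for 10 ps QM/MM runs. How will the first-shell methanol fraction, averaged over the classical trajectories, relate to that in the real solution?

Let's first convert the composition. From the densities and molar masses, 80 mL of acetonitrile is about 1.53 mol and 20 mL of methanol about 0.49 mol, so our baseline methanol mole fraction is 0.24. Triplet diphenylcarbene is weakly polar and a poor hydrogen-bond acceptor, unlike the singlet, and most of its first shell surrounds two phenyl rings. We therefore have little reason to expect strong methanol enrichment.

Could the conversion make the solvents cluster or separate artificially? Mixing depends mainly on charges and intermolecular Lennard-Jones terms, which we have retained. The 1–4 scaling affects intramolecular energies, and the refit handles methanol's torsion. CHARMM normally combines atomic diameters arithmetically while OPLS does so geometrically, but even for 2.5 and 3.5 Å we get 3.00 versus 2.96 Å, and the heavy-atom pairs differ much less. Fixed charges may somewhat exaggerate methanol's real tendency to self-associate. However, separating these fully miscible liquids would take a substantial error in mixing free energy, well beyond what those small changes should introduce. Methanol pair distributions from the same trajectories would readily reveal large domains.

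Next, have we sampled enough? Weakly held neighbours exchange in roughly picoseconds to tens of picoseconds, so 15 ns renews the shell hundreds of times or more. A 10 ps QM/MM droplet will largely remember its starting composition, but that has no effect on the classical average we are asked about.

So we expect the simulated first-shell fraction to be a reasonable approximation to the real one around the triplet: near the bulk value, roughly one methanol in every four or five neighbours, with no large conversion artefact. A preference of only a few percentage points would be within ordinary force-field uncertainty, and we should not carry this composition over to the singlet.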